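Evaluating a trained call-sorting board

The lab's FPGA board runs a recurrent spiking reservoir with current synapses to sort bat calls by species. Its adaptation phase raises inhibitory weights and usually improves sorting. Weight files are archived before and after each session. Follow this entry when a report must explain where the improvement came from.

1. Compute each file's ratio of mean inhibitory to excitatory charge per spike, because this shift alone can explain almost all the gain.
2. Load newly initialized random weights. Shuffled trained weights can destabilize firing and overstate the wiring's importance.
3. Multiply inhibition by the final ratio over the starting ratio, with adaptation off, to reproduce balance alone.
4. Replay identical calls and confirm comparable firing statistics, so that the comparison is fair.
5. Refit readouts and compare held-out scores across seeds. Credit wiring only with the trained board's remaining lead, since balance supplies the rest on this task.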